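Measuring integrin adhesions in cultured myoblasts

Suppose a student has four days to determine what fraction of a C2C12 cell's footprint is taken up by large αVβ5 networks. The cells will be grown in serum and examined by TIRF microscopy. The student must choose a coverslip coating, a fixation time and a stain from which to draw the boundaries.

The customary choices, vitronectin and clathrin, can both cause an underestimate. Networks develop on vitronectin by roughly ten days, perhaps well before, so a brief culture may miss them. On fibrillar collagen I they take one to three days, although the two schedules are not strictly comparable. Clathrin, meanwhile, is absent from some four-fifths of their area. The student should therefore plate on thin fibrillar collagen, fix after 72 hours and delineate the interconnected structures containing αV and stonin1. Their summed area is divided by the footprint, and clathrin is quantified separately.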